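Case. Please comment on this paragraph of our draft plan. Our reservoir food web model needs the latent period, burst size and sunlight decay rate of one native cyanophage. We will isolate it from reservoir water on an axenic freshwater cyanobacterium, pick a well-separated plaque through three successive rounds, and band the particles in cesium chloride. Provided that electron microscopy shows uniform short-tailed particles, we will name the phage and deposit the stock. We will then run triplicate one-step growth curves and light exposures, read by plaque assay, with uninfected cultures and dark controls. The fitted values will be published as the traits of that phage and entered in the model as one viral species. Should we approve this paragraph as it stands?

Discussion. The paragraph rests on the stock containing one phage, so I traced what could reach the final tube. Reservoir water supplies many viruses, but an unrelated one that lands in the first plaque by chance is very unlikely to survive three well-separated picks. The axenic host also removes the worry about phages growing on accompanying bacteria. For ordinary mixtures, your purification is sound.

It is weaker against anything that is renewed or carried along at each round. An axenic cyanobacterium can still hold a prophage, which infection might induce in every plaque. That would usually not form plaques on its own immune host, so it is unlikely to distort your counts directly, although it could enter the deposit. A satellite that travels with the phage, or is mobilised from the host, could matter more, because such elements can divert capsids and reduce the helper's yield. Two phages that associate or assist each other could also persist together. These are uncommon risks, and nothing you describe shows that one is present.

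Would the later steps catch them? Cesium chloride separates by density, and tailed particles often band close together. Microscopy would reveal a different shape, but distinct short-tailed phages can look identical, and a passenger genome can occupy the same kind of capsid. Uninfected cultures would miss anything released only upon infection. Triplicates drawn from one stock would reproduce a mixture's behaviour faithfully, and the plaque assay would not identify which genome produced each plaque.

The growth curves and dark-controlled exposures are otherwise suitable. The gap is that appearance alone authorises a name, a permanent deposit and the assignment of traits to one species. Even a perfectly pure isolate could be an already named phage, which microscopy cannot tell you.

I think your stock will most likely be pure, but I would amend the paragraph before approving it. Make naming and deposition conditional on sequencing the nuclease-treated, banded stock and finding one complete viral genome, with any substantial leftover reads accounted for. With that result, carry out the measurements as written.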